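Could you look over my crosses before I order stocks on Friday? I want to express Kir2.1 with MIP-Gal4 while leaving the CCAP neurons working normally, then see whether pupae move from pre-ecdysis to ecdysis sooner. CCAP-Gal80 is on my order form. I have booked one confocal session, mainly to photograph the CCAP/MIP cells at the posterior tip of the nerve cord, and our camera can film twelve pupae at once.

Order Pburs-Gal80 or Burs-Gal80 and make it your main protective line. The neurons that launch ecdysis sit in abdominal neuromeres 1–4 and make bursicon as well as CCAP. Either bursicon line shuts down MIP-Gal4 there, whereas CCAP-Gal80 lets some activity through. Leftover Kir2.1 would be expected to slow the switch, working against the effect you hope to detect.

Next, give neuromeres 1–4 priority at the confocal. Bring MIP-Gal4, UAS-mCD8-GFP animals carrying each Gal80, dissected around pupal ecdysis and stained for CCAP and GFP. You want CCAP cells without green signal and other MIP cells that keep it. The ranking of these lines comes only from qualitative staining in larvae, so confirm it at your stage.

Image the tip too. Its cells in neuromeres 8–9 are mapped as bursicon-negative and will probably stay silenced. Carrying CCAP-Gal80 alongside the bursicon line might cover them, but that pairing needs testing.

Finally, film each Gal80 genotype, a group with no Gal80, and both parental controls. Compare the intervals between the two onsets with your images beside you.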